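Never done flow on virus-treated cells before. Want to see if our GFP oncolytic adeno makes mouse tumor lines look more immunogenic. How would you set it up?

I'd start with one small panel at 24 and 48 hours, comparing mock, your virus and, if available, a nonreplicating GFP adenovirus. Mouse lines vary widely in Ad5 uptake and usually replicate it poorly, so first try 10, 100 and 1,000 infectious units per cell. Infection can stall after early gene expression, so a line that stays dark and healthy may still raise MHC class I and CD80. If your virus has intact E1A, blot for it at both times, with a permissive human line and an immediately washed sample as controls. Pick a dose giving clear E1A with mostly live cells.

Seed about 100,000 cells per well in 12-well plates. The next day, infect in a small volume of 2% serum medium for two hours, then top up. Include interferon gamma at 20 ng/mL as a positive control for MHC class I and PD-L1, and 1 micromolar mitoxantrone overnight for calreticulin, bearing in mind that it fluoresces in the far red.

A workable panel is GFP, a violet fixable viability dye, MHC class I on APC and PD-L1 on PE, with PE calreticulin and APC CD80 in a separate tube. Match the MHC antibody to the strain, such as H-2Kb for C57BL/6 or H-2Kd for BALB/c.

Pool floating cells with those lifted by Accutase. Stain for viability in protein-free PBS, then with antibodies for 30 minutes on ice. Wash and fix, typically in 2 to 4% formaldehyde for 20 minutes, after checking your core's requirements for BSL-2 samples. Bring single-color controls, including infected, unstained cells for GFP (use the human line if yours are dim). Make your fluorescence-minus-one controls from infected cells too, since infection can raise autofluorescence.

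Collect at least 10,000 live singlets and divide treated by mock background-subtracted median fluorescence. Don't gate on GFP, since negative cells aren't necessarily uninfected bystanders. Score calreticulin only on live cells, because leaky ones stain internally. Run three independent experiments, and check your E3 status, since gp19K can lower some MHC class I alleles.

If the markers shift, add supernatant ATP and HMGB1 to look at immunogenic death, or a T cell coculture to test actual recognition.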